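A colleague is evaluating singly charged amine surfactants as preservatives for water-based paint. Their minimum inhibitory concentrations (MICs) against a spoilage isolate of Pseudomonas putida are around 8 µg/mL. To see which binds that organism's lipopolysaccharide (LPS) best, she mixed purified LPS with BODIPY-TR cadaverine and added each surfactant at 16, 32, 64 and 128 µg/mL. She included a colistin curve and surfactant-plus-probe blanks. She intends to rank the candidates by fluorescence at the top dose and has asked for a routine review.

The plate should be repeated at 1, 2, 4 and 8 µg/mL. Her lowest dose is already twice the MIC, about where this class of compound can start losing signal. The informative rise may lie entirely below her series, and her ranking could come out backwards.

Her controls would not warn her. Freed probe probably quenches itself inside micelles built from surfactant and LPS together, even below the surfactant's own critical micelle concentration. Her blanks lack LPS, and colistin does not show the downturn.

That mechanism is unconfirmed, and the suggested range rests on sparse evidence with E. coli LPS. She should first locate the peak with her own LPS by running one surfactant from 1 to 32 µg/mL, then keep those conditions and lower the series if it turns early.

For each well, she should subtract the LPS-plus-probe baseline and express the remainder as a percentage of the increase given by 60 µg/mL colistin. Candidates should be compared at equal molarity where their curves still climb. Points that fall beyond replicate scatter belong in the report but outside any fit.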